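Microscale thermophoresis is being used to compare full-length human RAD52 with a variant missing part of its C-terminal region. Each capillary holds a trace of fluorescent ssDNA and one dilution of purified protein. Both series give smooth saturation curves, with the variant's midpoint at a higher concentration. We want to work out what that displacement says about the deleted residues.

The signal reports DNA bound by any assembly. RAD52 can contain open and closed rings, indistinguishable by SDS-PAGE, intact mass or CD. Let R be the nominal ring concentration and f the open fraction. For independent forms and trace DNA, their contributions add:

bound/free = fR/Kd(open) + (1−f)R/Kd(closed).

At the midpoint, bound equals free, giving:

1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed).

A mixture therefore produces one smooth curve. Closed rings, which also lack RPA stimulation, bind roughly tenfold more weakly, so:

Kd(apparent) ≈ Kd(open)/(0.1 + 0.9f).

C-terminal deletions can lower f, moving the midpoint severalfold with neither affinity changed. One curve cannot determine both f and Kd(open), so f must be fixed experimentally.

Resolve each preparation by high-resolution cation exchange at pH 7.0 across 0.2–0.6 M NaCl. Collect the earlier, open peak and confirm its identity by electron microscopy. This behavior is not consistent across labs, so check whether you have only closed rings.

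Repeat the thermophoresis with matching forms, ideally open, where f approaches one. A displacement that disappears points to control of ring opening, while one that remains suggests an additional role to test directly.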